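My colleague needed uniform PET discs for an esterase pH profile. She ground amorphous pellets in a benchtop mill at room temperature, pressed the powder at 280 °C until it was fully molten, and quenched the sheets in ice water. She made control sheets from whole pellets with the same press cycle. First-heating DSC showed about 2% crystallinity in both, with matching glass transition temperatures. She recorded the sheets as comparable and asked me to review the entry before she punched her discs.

The uncooled mill deserves a moment's thought. When ground amorphous PET goes straight into an enzyme assay, matching crystallinity is insufficient evidence that it is unchanged. Grinding can stiffen some of the mobile amorphous material into a rigid, less digestible fraction while leaving the crystal content alone. Such a powder needs its amorphous fractions compared with those of the feedstock, using the size of the heat-capacity jump at the glass transition.

Here, however, the powder was completely melted afterward. Melting erases the chain packing left by the mill, just as a first DSC heating erases it before a second. The structure of these sheets was set by the press and the quench, which were the same for the controls. She also measured the finished sheets, which are what the enzyme will meet.

Her routine comparison is therefore appropriate, and I approved the entry without further calorimetry. She can punch discs of equal diameter and thickness and begin the profile, with an enzyme-free control at each pH.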